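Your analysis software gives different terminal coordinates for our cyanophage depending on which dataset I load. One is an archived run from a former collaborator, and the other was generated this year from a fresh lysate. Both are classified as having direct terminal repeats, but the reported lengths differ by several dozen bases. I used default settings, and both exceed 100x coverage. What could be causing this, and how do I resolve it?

My best bet is that library preparation or read processing differs between the datasets. Terminus calling relies on reads starting exactly at the physical ends, and 100x coverage does not guarantee that those reads survived. Tagmentation libraries such as Nextera lose the ends, while fixed 5' trimming shifts the peaks and shortens the apparent repeat. Ion Torrent fragment libraries can give a sharp peak dozens of bases inside one true end, possibly because terminal DNA is lost. Check each run's platform and kit, and whether its reads are raw.

The next possibility is that the runs used different assemblies, or that the software chose different peaks from several candidates. A real change during propagation, such as an indel within the repeat, is less likely.

Rerun both datasets against one reference, rotated so that a single copy of the repeat sits in the middle. Use the same software version and settings, with adapter removal only. Then inspect read starts and soft clips at both boundaries in IGV. Similar inward shifts at both ends suggest trimming, diffuse edges or a shift at only one end suggest library preparation, and shared peaks ranked differently suggest a calling problem. An indel supported by only one dataset suggests that the stocks differ.

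Provisionally, prefer the dataset from mechanically sheared, adapter-ligated DNA with sharp peaks at both boundaries, but treat its coordinates as approximate and any Ion Torrent repeat length as a likely minimum. To settle it, do run-off Sanger sequencing on current virion DNA, using outward-facing primers 150 to 250 bases from each predicted end and reading well past both predictions. A primer in unique sequence gives a clean stop at the terminus, while one within the repeat gives roughly halved signal. If that is unclear, sequence adapter-ligated end junctions.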